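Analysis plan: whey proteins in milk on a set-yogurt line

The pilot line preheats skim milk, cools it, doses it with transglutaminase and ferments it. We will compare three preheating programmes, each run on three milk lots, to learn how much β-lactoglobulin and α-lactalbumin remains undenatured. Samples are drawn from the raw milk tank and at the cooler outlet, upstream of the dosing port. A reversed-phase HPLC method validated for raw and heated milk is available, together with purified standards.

Whey peak areas become unreliable once transglutaminase has acted on milk, because cross-linked products probably co-elute with them and can mask monomer loss. Such samples need confirmation by another separation principle, such as SDS-PAGE. Here, both sampling points come before enzyme addition, so those products are absent. We will use the validated HPLC method in the usual way.

1. Chill samples promptly and pair each heated sample with raw milk from the same lot, so that differences in starting composition are not attributed to heating.

2. Adjust a measured portion to pH 4.6 to precipitate casein and denatured whey protein. Centrifuge, pass the supernatant through a 0.45 µm low-binding filter and record all dilutions.

3. Prepare calibration curves for both proteins across the expected range. Include a blank and a check standard in each sequence to detect carryover and drift.

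4. Inject the filtrates in duplicate and in random order. Apply the same integration rules throughout, summing the β-lactoglobulin variants. Repeat any sequence that fails the method's normal acceptance criteria.

5. Convert areas to concentrations and correct for dilution. For each protein, calculate the percentage undenatured as 100 × heated milk concentration ÷ paired raw milk concentration. Report values below the quantification limit as such.

6. Average duplicate injections and compare programmes by analysis of variance with milk lot as a block. Give means and confidence intervals, treating lots as the independent replicates.

The report will define undenatured protein as protein soluble at pH 4.6. An undiminished peak will be read as retention within the method's precision, and a smaller peak as heat denaturation, with no confirmatory gel required. The conclusions will apply to the milk as it leaves the cooler.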